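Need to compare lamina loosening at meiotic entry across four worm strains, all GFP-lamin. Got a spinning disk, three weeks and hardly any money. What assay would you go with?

I'd take two readouts from dissected gonads: the rim to interior GFP-lamin ratio without detergent, and how much stays at the rim after extraction. Loosened lamin shifts inward and washes out more readily, but a partly defective strain can lose the shift and still extract normally. The reagents cost almost nothing, and each gonad carries its own reference in the mitotic zone.

Pick L4s and dissect 20 to 24 hours later in egg buffer on polylysine slides. Extract, fix in 2% formaldehyde for five minutes, wash and stain with DAPI. Extraction must come first, because fixation locks the lamin in place. Include buffer-only samples for every strain.

Spend week one on your control strain, starting with 0.1% and 0.5% Triton X-100 for one, three and five minutes. Choose a condition that spares mitotic nuclei but removes roughly half the transition zone signal, leaving room to detect changes either way. In week two, run all four strains side by side on three separate days, aiming for ten gonads per strain and treatment each day. Keep week three for analysis and repeats.

Take stacks at 60x or 100x with 0.5 µm steps and fixed, unsaturated settings that show the dim interior above background. In Fiji, measure background-subtracted rim and interior intensity, blind to strain, in about ten nuclei per zone on the side nearest the coverslip. Use single equatorial planes, since projections mix the two. For each buffer-only gonad, divide the mean rim to interior ratio in the transition zone by that in the mitotic zone. Wild type should fall below one, and a rise toward one suggests impaired loosening. For extraction, calculate the transition zone to mitotic rim ratio for each gonad and normalize to that strain's buffer-only mean. Compare strains on both readouts using gonads as your data points and day as a blocking factor. Check mitotic retention separately too, since the ratio can hide a lamina that is loose everywhere. If a strain lacks crescent-shaped nuclei, stage by cell rows from the distal tip.

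I'd skip FRAP, since lamin barely recovers in either zone and the nuclei move. If extraction proves erratic, live imaging of nuclear deformation is cheap, though it also reflects chromosome pulling forces.

Dissect only five to ten worms per slide to keep the timing tight, and leave gonads attached to the carcasses, which help anchor them.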